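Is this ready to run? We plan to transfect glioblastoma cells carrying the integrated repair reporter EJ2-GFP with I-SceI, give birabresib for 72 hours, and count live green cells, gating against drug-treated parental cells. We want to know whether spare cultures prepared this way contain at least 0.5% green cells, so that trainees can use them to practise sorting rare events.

**Best answer.** Drug-treated reporter cells invite caution, since an intervention can move a score independently of the biology behind it. Mice lacking alpha-synuclein can walk worse after spinal injury despite keeping more nerve fibres, probably because dopamine drive is weak. In your line, birabresib can generate GFP without nuclease, making repair look healthier than it is.

That misleads only someone who infers repair from the count. You need the count itself, and a green cell is equally good sorting practice however it arose.

Go ahead as planned. Gate on live single cells, collect enough events to estimate the fraction, and use the cultures if they reach 0.5%.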